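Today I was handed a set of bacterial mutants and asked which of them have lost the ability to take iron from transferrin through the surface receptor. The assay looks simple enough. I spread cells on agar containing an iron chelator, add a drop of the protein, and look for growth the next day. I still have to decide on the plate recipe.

I need a strain without the receptor to set my chelator level. Bare agar around the drop is insufficient evidence, because cells within it may still get iron by another route, making a necessary gene look optional. I will titrate the chelator separately for each protein I use and keep the levels where that strain fails but wild type flourishes. Then I will test every mutant beside it at both ends of the range, since the harshest plates can make a merely helpful gene seem indispensable. If the receptorless strain grows, I will repeat with more chelator.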